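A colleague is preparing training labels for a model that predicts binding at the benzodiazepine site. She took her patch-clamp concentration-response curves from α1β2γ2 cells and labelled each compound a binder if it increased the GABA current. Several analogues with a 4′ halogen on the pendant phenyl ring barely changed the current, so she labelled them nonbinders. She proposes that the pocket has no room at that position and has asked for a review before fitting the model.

The nonbinder labels are not yet justified. These analogues could bind and potentiate while inhibiting the receptor somewhere else, and a 4′ halogen is a particular reason to suspect this. The model would then learn to reject molecules that fit the pocket.

Before fitting, she should repeat every flat curve over about 1–3000 nM, both alone and in 3 µM flumazenil, using pre-application and EC10 GABA. Flumazenil must abolish her diazepam control's potentiation. The deciding quantity is the current with GABA, flumazenil and analogue divided by the current with only GABA and flumazenil, corrected against time-matched controls.

A concentration-dependent drop, with a plateau whose confidence interval excludes 1 across four or more independent experiments, shows unmasked inhibition. That analogue should leave the nonbinder set. If both curves stay flat, diazepam competition can then test for silent binding. Starting with competition would be ambiguous, since inhibition elsewhere resembles antagonism.

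She should not relabel by substituent alone. Cancellation is an inference supported by few compounds, and each analogue needs its own test.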